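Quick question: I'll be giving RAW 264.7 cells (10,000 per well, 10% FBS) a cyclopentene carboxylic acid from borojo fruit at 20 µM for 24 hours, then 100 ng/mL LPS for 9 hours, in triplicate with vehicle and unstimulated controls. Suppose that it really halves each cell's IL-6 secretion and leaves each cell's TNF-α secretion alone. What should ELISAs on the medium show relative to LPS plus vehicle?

Each ELISA responds to the cytokine that has accumulated in the medium, so we can think of it as cell number times average secretion per cell over time, divided by volume. With equal cell numbers and volumes, the per-cell effects carry straight through.

Could the compound lower IL-6 by killing cells or slowing their growth? It is present for 33 hours, long enough for either to matter. But we would need to lose about half the secreting cells to mimic this effect, and nothing given suggests that a small carboxylic acid at 20 µM would do that. Its acidity is negligible against the medium's buffer. We also have a useful internal comparison, because cell loss should pull TNF-α down too. With 20% fewer cells, for example, we would see about 40% of control IL-6 and 80% of control TNF-α. If the compound did nothing, both would stay near 100%, and if it only reduced cell number, both would fall. TNF-α is released earlier, so this is not a perfect viability test, but a full day's pretreatment should expose most toxicity before LPS arrives.

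Could the assay range hide the pattern? Our 10,000 cells will have multiplied, and nine hours with 100 ng/mL LPS should ordinarily give measurable IL-6 and plentiful TNF-α in a usual 96-well volume. Unstimulated IL-6 should be low, so it will barely blunt the halving. TNF-α may exceed the top standard, which would make different wells look alike, but routine dilution onto the standard curve deals with that.

We should therefore see IL-6 at about 50% of LPS plus vehicle and TNF-α at about 100%, using concentrations read from the standard curves. Unstimulated wells should be far lower for both, with some basal TNF-α. That pattern would fit selective suppression of IL-6 and would be hard to explain by cell death.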